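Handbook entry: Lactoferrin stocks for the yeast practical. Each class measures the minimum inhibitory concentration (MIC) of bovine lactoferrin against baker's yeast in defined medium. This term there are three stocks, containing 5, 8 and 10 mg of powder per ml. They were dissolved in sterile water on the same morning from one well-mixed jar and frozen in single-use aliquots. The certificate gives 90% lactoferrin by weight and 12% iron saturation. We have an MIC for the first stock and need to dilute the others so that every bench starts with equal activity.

Match these stocks by ordinary calculation. Matching on iron-binding capacity becomes unreliable when products or lots differ in fragment content. Pure, intact lactoferrin can be roughly 16-fold weaker than a fragment-rich dairy powder, even after its iron is removed, so such comparisons need fragment profiles and separate tests of source and iron status. These stocks came from one jar and were handled alike. They share both their fragments and their iron saturation, and only concentration differs.

1. Thaw one aliquot of each stock and mix gently. Check that it is clear, because precipitated protein would lower the dose.
2. Multiply each powder concentration by 0.90 to allow for purity. This gives 4.5, 7.2 and 9.0 mg of lactoferrin per ml. The fraction of empty sites is 0.88 in every stock, so it cancels.
3. Calculate stock volume as target concentration × final volume / stock concentration. For 10 ml at 2,048 μg/ml, take 4.55, 2.84 and 2.28 ml respectively. Add 5 ml of double-strength medium and make up with water, so that all benches have the same nutrients.
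4. Make twofold dilutions in one batch of normal-strength medium, since differences in its iron content could shift the endpoint.
5. Add an equal volume of yeast suspended in that medium. The top well now holds 1,024 μg/ml. Make sure the series extends a few wells below the known MIC, so that the endpoint is bracketed.
6. Include wells without lactoferrin to confirm growth, and wells without yeast to reveal contamination.
7. Incubate the plates together and read them by the same endpoint. Accept MICs within one twofold dilution of the known value, as this is normal assay variation. If a bench falls further out, check its pipetting and inoculum.

The stocks need no gels or iron treatments before use.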